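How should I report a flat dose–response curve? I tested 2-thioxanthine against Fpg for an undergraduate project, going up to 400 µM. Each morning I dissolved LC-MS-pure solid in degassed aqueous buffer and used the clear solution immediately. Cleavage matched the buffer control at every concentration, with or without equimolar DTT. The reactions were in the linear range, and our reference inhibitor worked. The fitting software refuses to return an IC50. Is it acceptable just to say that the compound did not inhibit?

That is the right conclusion, provided you state the range tested.

Trouble with this compound arises when a preparation contains its disulfide, typically after standing in DMSO. That species can oxidise Fpg's zinc finger even with equimolar DTT around, and the resulting inhibition gets wrongly credited to the thione. You used verified solid straight after dissolving it in degassed buffer, so there was no stored DMSO stock in which the oxidant could build up. A flat curve is what the pure thione should give, and there is no inhibition whose mechanism needs chasing.

Analyse it as you would any negative result. Divide each rate by that day's buffer control, then plot the mean percentage activity against concentration with confidence intervals from your independent repeats. Show the reference inhibitor too, since it establishes that the assay could detect an effect. Do not force a sigmoid through the points or extrapolate an IC50. Write that no inhibition was detected up to 400 µM, and give the substrate concentration, incubation time and solution preparation in your methods.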